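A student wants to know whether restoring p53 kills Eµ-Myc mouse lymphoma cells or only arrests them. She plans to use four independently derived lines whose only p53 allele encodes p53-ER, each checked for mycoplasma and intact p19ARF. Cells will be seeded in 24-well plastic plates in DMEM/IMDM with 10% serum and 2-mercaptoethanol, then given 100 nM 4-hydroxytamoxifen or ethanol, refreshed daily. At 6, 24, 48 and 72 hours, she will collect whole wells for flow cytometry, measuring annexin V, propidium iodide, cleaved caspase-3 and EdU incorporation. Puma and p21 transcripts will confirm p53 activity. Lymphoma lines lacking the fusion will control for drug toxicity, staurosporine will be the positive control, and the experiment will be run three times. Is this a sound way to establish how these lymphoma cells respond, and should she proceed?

Separating death from arrest requires seeing both outcomes without losing either population during collection. Eµ-Myc cells can die within hours, and late samples alone might show only debris and a few survivors. The six-hour sample should catch early apoptosis, however, and collecting whole wells retains dying cells. Annexin V, propidium iodide and cleaved caspase-3 together identify apoptotic death, while EdU shows whether the remaining cells still replicate their DNA.

The treated wells differ from the ethanol wells in drug exposure as well as p53 activity. At 100 nM, 4-hydroxytamoxifen is well below the micromolar concentrations usually associated with nonspecific toxicity, and lines lacking the fusion test that possibility directly. Those lines have different genetic backgrounds, but each is compared with its own vehicle control, so baseline differences should matter little. Oestrogens in serum and phenol red are also unlikely to interfere, because the modified receptor domain normally used in this fusion responds poorly to them.

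Another concern is that the lymphomas may have lost the ability to activate p53 during their derivation. Restoring the protein achieves little without an upstream signal, but intact p19ARF preserves the main route from Myc to p53, and Puma and p21 induction will show whether the fusion works. Staurosporine confirms that the death assays respond, and four independent lines make it unlikely that one peculiar clone will determine the conclusion.

Finally, vehicle cultures could become crowded by 72 hours, raising background death and lowering EdU incorporation. That would tend to shrink a late difference, and the earlier samples provide the comparison before crowding develops. Rare resistant cells growing out would similarly appear as a late recovery that the time course can distinguish from an initial failure to respond.

None of these risks is large enough to warrant altering the design, and she should proceed as planned. It is very likely to establish whether restoring p53 predominantly kills or arrests these lymphoma cells in culture over three days.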